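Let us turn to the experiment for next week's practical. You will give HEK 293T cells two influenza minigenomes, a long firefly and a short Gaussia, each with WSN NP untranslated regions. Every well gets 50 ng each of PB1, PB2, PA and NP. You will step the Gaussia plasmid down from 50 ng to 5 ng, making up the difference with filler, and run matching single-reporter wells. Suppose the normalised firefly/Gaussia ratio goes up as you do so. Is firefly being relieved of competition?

It is, and the ratio is a sound way to show it. You may remember that this number sometimes flatters an experiment. That happens when someone increases the polymerase plasmids and leaves NP behind. The ratio heads towards balance while raw expression goes down, with firefly taking the larger loss.

Now look at what varies on your plate. Polymerase and NP stay at 50 ng per plasmid from the first well to the last. You are changing a reporter dose, and in this system the normalised ratio follows raw firefly when reporter doses change.

So do the ordinary calculation. Take firefly over Gaussia in the shared wells, and divide by firefly over Gaussia in the single-reporter wells at the matching doses. That second ratio accounts for the simple fact that you supplied less Gaussia plasmid. What remains tells you how the two templates affect each other.

For your report, graph that normalised value against Gaussia dose, and interpret its rise at the lower doses as firefly being released from competition.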